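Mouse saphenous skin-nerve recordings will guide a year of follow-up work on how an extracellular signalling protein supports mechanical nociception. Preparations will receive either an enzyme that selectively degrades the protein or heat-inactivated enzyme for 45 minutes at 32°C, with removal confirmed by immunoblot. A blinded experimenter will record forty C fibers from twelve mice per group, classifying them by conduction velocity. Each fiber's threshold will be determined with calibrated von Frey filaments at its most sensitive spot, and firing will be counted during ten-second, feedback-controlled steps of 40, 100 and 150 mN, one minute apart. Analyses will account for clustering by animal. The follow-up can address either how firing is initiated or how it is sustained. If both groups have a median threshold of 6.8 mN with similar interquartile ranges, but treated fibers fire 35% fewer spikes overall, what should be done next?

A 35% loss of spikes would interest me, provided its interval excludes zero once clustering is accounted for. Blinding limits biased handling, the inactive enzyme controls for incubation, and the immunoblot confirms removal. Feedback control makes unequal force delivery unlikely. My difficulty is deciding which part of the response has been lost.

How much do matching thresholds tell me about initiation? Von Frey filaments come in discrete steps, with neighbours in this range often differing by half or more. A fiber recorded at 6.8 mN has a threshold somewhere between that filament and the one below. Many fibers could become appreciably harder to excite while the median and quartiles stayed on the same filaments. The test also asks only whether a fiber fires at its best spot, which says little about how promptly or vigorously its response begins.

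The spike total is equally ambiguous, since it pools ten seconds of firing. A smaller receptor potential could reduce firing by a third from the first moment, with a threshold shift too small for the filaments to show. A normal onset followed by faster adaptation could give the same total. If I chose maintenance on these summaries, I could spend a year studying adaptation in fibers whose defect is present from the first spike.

A smaller receptor potential should mean that more force is needed to produce that first spike, so that force is what I should measure. My existing steps cannot supply it cleanly, since even 40 mN carries a typical fiber far past threshold almost at once. A smoothly rising force would pass through all the values that the filaments skip.

I would therefore postpone the choice and record a further blinded set with a feedback-controlled ramp, keeping the sustained steps as a separate measure of firing. The settings have been found to work experimentally in this preparation, though the evidence is thin. I would begin at 10 mN per second up to 100 mN, slow it if pilot fibers fire almost immediately, and then hold it fixed for both groups.

The deciding result would be the ratio of treated to control force at the first spike, with an interval that accounts for animals. The coarse filaments only leave room for a shift, so I cannot assume I will find one. If threshold rises, I will pursue initiation, and I will turn to maintenance only if the spike loss persists while that interval excludes a change large enough to matter.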